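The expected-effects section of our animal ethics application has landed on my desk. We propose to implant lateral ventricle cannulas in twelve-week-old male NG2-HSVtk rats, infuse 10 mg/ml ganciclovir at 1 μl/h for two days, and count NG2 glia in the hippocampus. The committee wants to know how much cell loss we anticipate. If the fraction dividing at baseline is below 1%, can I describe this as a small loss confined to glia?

No, that would understate both the loss and the harm. Ganciclovir mainly kills dividing cells, but the baseline figure applies to undisturbed tissue and doesn't cap what an infusion can remove. With this regimen in these rats, over 99% of hippocampal NG2 glia are gone in two days. Inflammatory cytokine expression goes up within the first day. By the second, about three quarters of hippocampal neurons are damaged or lost, with a wide spread.

I can't offer 0.5 mg/ml as a harmless alternative either. It depletes more slowly, but by seven days it reaches similar depletion and also causes neuronal loss.

I should tell the committee that findings differ between laboratories and request animals for our own verification. Transgenic littermates will receive drug or vehicle for two days. We'll compare hippocampal density on the cannula side, counting only cells with both NG2 and Olig2 so that pericytes are excluded.

My draft will state that we anticipate near-complete ablation with substantial neuronal injury, and I'll write the welfare monitoring to match.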